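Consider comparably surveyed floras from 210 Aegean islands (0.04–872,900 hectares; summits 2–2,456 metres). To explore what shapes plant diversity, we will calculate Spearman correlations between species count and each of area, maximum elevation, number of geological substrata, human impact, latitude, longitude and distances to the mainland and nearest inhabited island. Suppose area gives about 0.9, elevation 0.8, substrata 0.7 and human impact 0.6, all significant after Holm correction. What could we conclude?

With 210 islands, correlations of 0.6–0.9 are far beyond chance. The difficulty lies in attribution, because each coefficient includes the effects of everything that varies with that predictor. Here area spans more than seven orders of magnitude. The smallest islets are necessarily low, usually consist of one rock type and are uninhabited, whereas the largest islands have mountains, varied geology, farms and towns. Strong correlation among the four predictors is therefore close to certain.

Its size can be judged roughly. If a variable had no association with richness beyond that carried by area, its expected rank correlation with richness would be about 0.9 times its correlation with area. Correlations with area of approximately 0.89 for elevation, 0.78 for substrata and 0.67 for human impact would thus reproduce all the reported results without any independent contribution. These are entirely plausible values for such islands. Holm correction does not help, since it guards against chance findings, and these associations would be real but possibly redundant. Conversely, a true negative effect of disturbance or isolation could be hidden by island size.

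Spatial dependence is a lesser concern. Neighbouring islands share species pools and history, which reduces the effective sample size, but even a severalfold reduction would leave correlations this strong convincing.

The supportable conclusion is that larger, higher, geologically more varied and more heavily used islands hold more species, with area the best single predictor. The coefficients do not identify four drivers, rank their causal importance or show that human activity increases diversity. The next step is to inspect correlations among predictors, fit richness against log area allowing for curvature among the smallest islets, and test what the others add jointly, checking residuals for spatial structure. Area will probably remain dominant while the other associations shrink substantially, although part of its effect may operate through habitat diversity.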